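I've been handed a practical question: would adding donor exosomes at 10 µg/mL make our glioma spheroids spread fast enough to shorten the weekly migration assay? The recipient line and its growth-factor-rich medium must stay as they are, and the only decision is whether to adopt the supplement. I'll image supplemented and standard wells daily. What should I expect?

I'd be topping up something the cells already make, and that often achieves little. Bacteria busy producing the iron-scavenger pyoverdine similarly show no boost in production when given more, although it is a real inducer. Here, recipient exosomes and growth factors may saturate migration, so I shouldn't be surprised by overlapping curves.

That would mislead me if I were asking whether donor exosomes can support migration at all, which calls for GW4869 suppression and add-back. But I'm asking whether they speed up these cultures as they stand. Any saturation is part of the answer.

I'll run the simple comparison, dosing at plating and every 48 hours, normalising to starting area, and repeating independently. If it saves no useful time, we won't adopt the supplement.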